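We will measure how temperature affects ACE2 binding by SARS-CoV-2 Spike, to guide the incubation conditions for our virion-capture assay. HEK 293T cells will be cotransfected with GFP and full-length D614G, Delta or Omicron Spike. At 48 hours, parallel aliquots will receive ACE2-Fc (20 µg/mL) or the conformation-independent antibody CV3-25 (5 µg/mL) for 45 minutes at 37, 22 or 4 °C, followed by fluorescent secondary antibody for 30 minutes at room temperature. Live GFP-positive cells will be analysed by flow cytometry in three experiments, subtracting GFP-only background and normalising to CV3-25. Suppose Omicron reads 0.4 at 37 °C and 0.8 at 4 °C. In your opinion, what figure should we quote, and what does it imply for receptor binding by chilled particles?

The figure to quote is a roughly twofold increase in normalised ACE2-Fc binding to Omicron Spike at 4 °C relative to 37 °C (0.8 versus 0.4), with the spread across the three experiments. This describes binding at 20 µg/mL and should not be presented as an affinity constant. Normalising to CV3-25 at each temperature accounts for differences in surface Spike, and the secondary incubation is common to all samples.

The question for the capture assay is whether Spike on cells responds to cold as it does on particles. For the direction to differ, the membrane setting would have to override the protein's own response. Yet temperature acts mainly on the opening of the receptor-binding domains and the stability of their contact with ACE2. Both are properties of the ectodomain, which is the same on full-length, membrane-anchored trimers in either setting. Differences in Spike density or cleavage could alter the size of the effect, but are unlikely to reverse it.

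The straightforward reading holds. Chilled Omicron particles should bind ACE2 better, though not necessarily by exactly twofold, and 4 °C is the sensible incubation temperature for capture.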